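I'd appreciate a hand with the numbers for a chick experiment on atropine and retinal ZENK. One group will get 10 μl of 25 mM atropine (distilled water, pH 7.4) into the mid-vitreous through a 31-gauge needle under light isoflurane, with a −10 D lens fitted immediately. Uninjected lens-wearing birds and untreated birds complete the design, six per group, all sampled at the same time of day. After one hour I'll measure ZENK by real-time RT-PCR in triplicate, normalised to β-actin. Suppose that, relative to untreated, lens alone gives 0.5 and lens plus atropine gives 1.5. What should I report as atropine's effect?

I need the comparison that holds the lens constant, so I start with 1.5 against 0.5. That is a threefold rise, or about 1.6 cycles at ideal PCR efficiency. Comparing only with untreated birds would miss the suppression that the treatment had to overcome.

My main hesitation is that only the atropine birds receive a needle, solvent and anaesthetic, and ZENK responds within this hour. To explain the result, those would have to triple the message across the sampled retina. A 31-gauge puncture can induce it around the wound, but if that involves roughly 1% of the tissue, the local rise would need to be around 200-fold. A wider glial response is possible, though a clean mid-vitreous injection is a mild stimulus. Ten microlitres in roughly 200 μl of vitreous changes osmolarity by only a few per cent, at neutral pH, and the pressure rise is brief. Light isoflurane clears within minutes and would, if anything, tend to dampen activity-driven expression. By contrast, atropine reaches roughly millimolar concentration, which is ample for retinal effects. I think the procedure could shift the size of the response, but is unlikely to account for most of it.

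I also wonder whether atropine could simply admit more light or alter focusing. The chick's iris and ciliary muscles are striated and driven through nicotinic receptors, so the usual mammalian dilation and cycloplegia are not a good explanation.

I would report that intravitreal atropine raised ZENK mRNA threefold relative to uninjected lens-wearing eyes, abolishing the 50% suppression and bringing it to 1.5 times the untreated level. I would state that this figure includes any injection contribution, which a lens-plus-vehicle group would quantify, and calculate its confidence interval from the six birds' ΔCt values per group. At this dose, I would not claim that the effect is specifically muscarinic.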